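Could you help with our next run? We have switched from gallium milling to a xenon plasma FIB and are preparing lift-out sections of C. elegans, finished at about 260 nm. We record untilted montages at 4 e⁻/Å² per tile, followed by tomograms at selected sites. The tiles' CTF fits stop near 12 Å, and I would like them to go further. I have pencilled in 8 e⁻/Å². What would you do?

I would polish the sections thinner first. Doubling that dose should boost confidence scores but barely move the fitted resolution, which follows thickness, probably because defocus spread wipes out the outer rings.

Measure thickness wherever you have a tomogram, plot the matching tile's fitted resolution against it, and mill to the value that meets your goal. Try 180 nm or less as a rough start. Keep 4 e⁻/Å² and verify that the thinner sections fit further, since the link is correlational and needs checking on your preparation.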